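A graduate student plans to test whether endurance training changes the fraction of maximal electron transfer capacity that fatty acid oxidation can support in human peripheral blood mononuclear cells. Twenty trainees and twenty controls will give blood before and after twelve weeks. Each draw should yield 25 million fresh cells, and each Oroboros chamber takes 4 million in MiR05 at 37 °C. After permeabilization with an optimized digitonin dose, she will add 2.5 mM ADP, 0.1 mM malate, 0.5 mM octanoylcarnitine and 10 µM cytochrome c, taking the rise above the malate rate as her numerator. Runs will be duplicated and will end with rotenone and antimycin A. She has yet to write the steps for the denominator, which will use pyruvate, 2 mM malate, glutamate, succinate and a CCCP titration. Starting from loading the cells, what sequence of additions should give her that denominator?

A fraction is easiest to interpret when its denominator includes the pathway in its numerator and comes from the same cells. That favours continuing in the same chamber, where errors in cell counting cancel. Since nothing can be taken out again, however, we must ask whether the earlier additions could depress the later maximum.

Octanoylcarnitine enters the matrix, becomes octanoyl-CoA and is broken down to acetyl-CoA. These products tie up coenzyme A, which pyruvate dehydrogenase and oxoglutarate dehydrogenase also need. Raising malate to 2 mM should ease this by supplying oxaloacetate, allowing citrate synthase to release the coenzyme from acetyl-CoA. Moreover, succinate oxidation needs no coenzyme A, nor does malate oxidation supported by glutamate transamination. Serious inhibition therefore seems unlikely, although a backlog of octanoyl-CoA or a membrane effect of unused substrate remains possible. It would matter because a lower denominator masquerades as greater reliance on fat.

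The other carryovers are less troubling. Digitonin has been optimized, cytochrome c replaces any lost through damaged outer membranes, and ADP does not prevent uncoupling. High malate can generate pyruvate through malic enzyme and inflate apparent fat oxidation, but her numerator will already have been recorded. That numerator is measured with coupling intact, which is reasonable because the modest flux from fat is unlikely to be limited by ATP synthesis.

She can be reasonably confident in one continuous run. She should load 4 million cells into MiR05 at 37 °C, record routine respiration, and add digitonin, ADP, 0.1 mM malate, octanoylcarnitine and cytochrome c as planned. Next come 5 mM pyruvate, malate to 2 mM, 10 mM glutamate and 10 mM succinate, each followed to a plateau. She then titrates CCCP in steps of about 0.5 µM until flux stops rising, and finishes with rotenone and antimycin A. The denominator is the highest uncoupled rate minus the residual rate after both inhibitors.

One precaution is worthwhile before the study. Duplicates use only 8 million of her 25 million cells, so a few pilot draws can supply parallel chambers without octanoylcarnitine, to confirm that including it does not lower the maximum.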